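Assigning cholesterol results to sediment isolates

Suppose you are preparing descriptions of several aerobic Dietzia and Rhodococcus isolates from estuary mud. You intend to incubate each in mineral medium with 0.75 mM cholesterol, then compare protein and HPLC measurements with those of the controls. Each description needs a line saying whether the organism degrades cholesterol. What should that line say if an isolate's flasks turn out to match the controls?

Leave the line blank until you have changed how the cholesterol is supplied. Among aerobic actinobacteria, some degraders are active only with methyl-β-cyclodextrin and others only with tyloxapol. Still others work with either or need no help. Failure in one medium cannot separate these from organisms that lack the ability.

What should you do?

1. Complete a set of three conditions: carrier-free medium, medium with 0.5–1.5% methyl-β-cyclodextrin, and medium with 0.05–0.5% tyloxapol. This is the step that matters most.
2. Verify that the isolate tolerates each additive while growing on a substrate it normally uses. The best doses have not been established, so go lower if growth is poor.
3. Set up each condition twice, with cholesterol-free and uninoculated controls of otherwise identical composition.
4. Determine protein, and analyze whole-culture extracts for cholesterol and metabolites. Discarding the pellet also discards undissolved and cell-bound cholesterol.
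5. If all three conditions fail, repeat them with another organic substrate added. An isolate may require this together with a carrier.
6. Record removal in the enriched medium as metabolism. Reserve growth on cholesterol for unenriched cultures that remove it and outgain the cholesterol-free control in protein, as the additive could itself be food.

Why does this happen?

The likely explanation is that carriers make a poorly soluble steroid accessible to cells, but that has not been proved. Toxicity could also contribute, with a carrier inhibiting one strain or shielding another from free steroid. Why strains differ in the carrier they need is an open question. Activity that appears only with a carrier shows a benefit without identifying its cause.

None of this alters the procedure, because trying both carriers is useful under either explanation. Publish the first reproducible, controlled positive with its medium. If there is none after the supplemented round, write "metabolism not detected under the conditions tested."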